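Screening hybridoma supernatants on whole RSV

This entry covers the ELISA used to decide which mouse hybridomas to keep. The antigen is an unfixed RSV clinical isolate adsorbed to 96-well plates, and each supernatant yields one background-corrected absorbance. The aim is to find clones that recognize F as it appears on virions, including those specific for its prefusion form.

Most people would first coat a stack of plates and refrigerate them until the next day. With a cold-sensitive isolate, this depletes prefusion F, so valuable clones may be discarded.

1. Coat at 20 °C and screen immediately after blocking. Many isolates fare worse at 4 °C, although prefusion F also fades at 20 °C. One to two hours in PBS is an untested starting point.
2. Qualify each isolate at both temperatures, sampling at zero, 12 and 24 hours and at your working duration. Isolates differ, and the conformational evidence rests on a single isolate in suspension.
3. Measure background-corrected AM22 binding (P) and palivizumab binding (T) in at least three wells each, using an anti-human conjugate. Both are needed because total F (T) can hold steady while prefusion F (P) falls.
4. Express P/(P + T) relative to time zero, and select the best retention with sufficient T. Permit refrigeration only if the index stays near baseline for the whole hold, because loss can begin late.
5. Include both antibodies on all screening plates, so that a damaged coat is noticed before clones are rejected.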